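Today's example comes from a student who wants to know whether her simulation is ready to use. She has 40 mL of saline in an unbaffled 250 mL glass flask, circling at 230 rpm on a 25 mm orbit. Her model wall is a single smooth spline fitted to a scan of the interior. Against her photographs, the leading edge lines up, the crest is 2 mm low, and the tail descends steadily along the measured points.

Should that low crest worry us? Serious shortfalls arise when a modelled base meets its cone at a kink. Then crest and tail can sink by a centimetre or more, with a false shoulder at the join. But her wall is one smooth spline, so there is no kink to remove, and her tail behaves accordingly.

We therefore read the comparison at face value. A crest up to 3 mm low is normal for a smooth model. She should accept the agreement, keep her geometry and wetting settings, and proceed to the usual check of power input.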